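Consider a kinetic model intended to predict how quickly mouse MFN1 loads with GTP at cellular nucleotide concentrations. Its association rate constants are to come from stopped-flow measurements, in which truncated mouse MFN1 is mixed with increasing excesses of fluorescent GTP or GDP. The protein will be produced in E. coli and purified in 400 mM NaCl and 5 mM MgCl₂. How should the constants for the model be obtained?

The standard treatment fits k_obs = k_on[L] + k_off, where [L] is the labeled nucleotide concentration, but this presumes vacant sites. An occupied site must empty first. When release is slow, its observed rate approaches the resident nucleotide's dissociation rate, and no longer reports k_on.

Truncated human MFN2 retains host nucleotide in these buffers, whereas truncated human MFN1 needs no special handling. Neither settles the matter for mouse MFN1. It follows that occupancy must be measured: denature a known amount, quantify GDP and GTP against HPLC standards, and calculate f = moles of nucleotide / moles of protein. Check intact protein for monomer by gel filtration with light scattering.

If f is appreciable, try the MFN2 remedy, which should have a fair chance here if it works by depriving the nucleotide of stabilizing magnesium. Perform lysis and Ni-NTA in 1 M NaCl at pH 7.5, dialyze overnight against 800 mM NaCl, and admit magnesium only at gel filtration. Then repeat the checks. Give the model the slope of k_obs against [L] from monomeric protein with f near zero.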